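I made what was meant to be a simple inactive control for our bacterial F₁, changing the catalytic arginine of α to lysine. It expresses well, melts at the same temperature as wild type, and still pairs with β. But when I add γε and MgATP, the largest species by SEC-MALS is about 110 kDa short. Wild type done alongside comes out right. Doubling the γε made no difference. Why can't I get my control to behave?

Your mutation has probably disturbed ring completion. The missing 110 kDa matches one αβ pair, suggesting α₂β₂γε. That arginine sits in the nucleotide site at an αβ interface, where small changes can keep the last pair out even when assembly needs no hydrolysis. This may not hold for every F₁ or substitution, so check whether lysine instead weakens the ring enough for it to dissociate on the column. Neither problem need affect melting or pairing, or respond to extra γε.

I'd work in this order:

1. Assemble wild type and mutant with ATP, ADP and ATPγS in parallel, using 2 mM each of nucleotide and MgCl₂. Full wild-type rings with ATP-free ADP rule out a hydrolysis requirement. Don't rely on AMP-PNP for this, as it can itself leave the ring one pair short.
2. Run the mutant at three- to fivefold higher concentration with MgATP in the running buffer. A mass that rises with loading suggests a weak ring, while a constant one favours stalled assembly. Native MS can confirm the composition.
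3. If it remains short, try coexpressing all the subunits and purifying the complex intact, checking its mass again. Changing the catalytic glutamate of β to glutamine is also worth trying, but each new mutant needs its own mass check.

The quickest usable control is wild type assembled with ATP and then inhibited. Use MgADP with aluminium fluoride, or DCCD if inhibition must be covalent, and confirm both mass and residual activity. Your present mutant would confound loss of activity with loss of subunits.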